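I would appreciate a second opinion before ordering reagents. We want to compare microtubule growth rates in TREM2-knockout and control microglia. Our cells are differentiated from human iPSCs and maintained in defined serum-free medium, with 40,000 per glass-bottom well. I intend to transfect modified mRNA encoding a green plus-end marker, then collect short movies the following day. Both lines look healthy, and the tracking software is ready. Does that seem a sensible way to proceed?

Transfecting mRNA is a standard choice, and its weakness is that expression is brief and the RNA or reagent can stimulate innate sensing. Both are manageable in your experiment.

It can be a needless detour for serum-grown microglia shaken from newborn mouse cultures. Those can show low, trackable expression two days after receiving single-stranded AAV-DJ with CBh at 5 × 10^4 genomes per cell, with inflammatory markers unchanged. Labs do not all agree on that, so anyone using it should pilot it first. Your cells are human and serum-free, and there is no basis for assuming it carries over. Go ahead with mRNA.

Use purified, nucleoside-modified transcript and try three amounts in both genotypes. Inspect the wells that evening and the next day, choosing the smallest amount that gives separate comets. Include untreated, reagent-only and LPS wells, and measure IL1B, PTGS2 and an interferon-responsive gene such as IFIT1. Then film both lines at the same interval after transfection, comparing cells of similar brightness across independent differentiations.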